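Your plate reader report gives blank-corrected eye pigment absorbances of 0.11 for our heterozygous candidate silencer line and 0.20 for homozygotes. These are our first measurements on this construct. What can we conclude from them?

The homozygotes have about 1.8 times the pigment of the heterozygotes, but that neither shows nor excludes pairing-sensitive silencing. You need the reporter without your fragment, at the same landing site, because mini-white alone can give far more than a doubling at some sites. If the empty reporter doubles, you have little or no pairing effect. If it rises much more, your 1.8 reflects substantial silencing.

The readings also don't tell you whether the fragment silences in other ways, since an element that represses each copy equally could give the same ratio. Nor can two values distinguish 1.8 from 2. An error of just 0.01 in the heterozygote reading would cover that gap.

For the next run, collect heterozygotes and homozygotes of both your line and the empty reporter, plus a known silencer if you have one. Include white-eyed heads, because a solvent blank leaves in tissue background, which pulls the ratio down. Use four or five independent pools per genotype, matched for sex, age and rearing temperature, and double the heads per volume to lift the signal. Look at the eyes first, since extraction hides variegation.

Then divide your line's heterozygote/homozygote ratio (currently 0.55) by the empty reporter's. A score reproducibly above 1 indicates pairing-sensitive silencing. If it is near 1 but both genotypes fall well below their controls, you have repression that doesn't depend on pairing. If everything matches, the fragment is inactive at this site, and I'd try a second site before dropping it.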